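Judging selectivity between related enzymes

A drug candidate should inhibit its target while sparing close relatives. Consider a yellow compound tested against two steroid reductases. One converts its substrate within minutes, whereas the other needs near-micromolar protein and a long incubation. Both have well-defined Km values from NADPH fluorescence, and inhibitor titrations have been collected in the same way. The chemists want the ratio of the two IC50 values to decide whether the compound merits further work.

A selectivity ratio inherits the errors of both measurements, so examine the slower enzyme first. A yellow compound may dim NADPH fluorescence, and inhibited turnover may be so slight that enzyme-free blanks decline faster than the reactions. The resulting negative rates survive any recalibration of NADPH. A sound Km, obtained without inhibitor, gives no protection.

Unless inhibited slopes clearly exceed matched blanks, redetermine the IC50 from product formation. Use a substrate giving one product, slightly below its Km. Incubate triplicate doses, solvent controls and inhibitor-containing blanks for a fixed time within the linear phase. Stop with cold acetonitrile, add internal standard, extract and derivatise. Quantify by GC-MS against authentic product, which should be absent from blanks.

Fit percent of control to 100/[1 + ([I]/IC50)^h], where h describes steepness. Only then divide the off-target IC50 by the target IC50, using comparable substrate-to-Km ratios.

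The faster enzyme may be served adequately by fluorescence. Because the evidence rests on a single enzyme, substrate and inhibitor, verify each assay by taking both readouts from the same wells.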